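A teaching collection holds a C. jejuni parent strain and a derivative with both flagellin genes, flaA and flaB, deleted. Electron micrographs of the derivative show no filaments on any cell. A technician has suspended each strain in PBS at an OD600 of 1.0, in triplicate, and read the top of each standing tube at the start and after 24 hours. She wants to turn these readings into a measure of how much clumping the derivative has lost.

Start with what the photometer sees. Within its linear range, optical density is roughly proportional to the concentration of suspended cells, so OD = kc.

Flagella help cells stick together, and the clumps sink out of the top layer. If the concentration there falls from c₀ to c, the fraction lost is (c₀ − c) / c₀. Substituting OD/k cancels the constant and gives:

Percent autoagglutination = 100 × (initial OD − later OD) / initial OD.

Next, ask whether this quantity can separate the strains. A population that retains some flagella can still clump, and in PBS it may settle as far as its parent. Such partial defects are the reason to try Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours.

This derivative, however, has no filaments at all. It should remain almost wholly suspended while the parent settles, a contrast that PBS generally shows well. The technician should therefore apply the formula to each existing tube, compare the strain means, and confirm with fresh cultures in PBS.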